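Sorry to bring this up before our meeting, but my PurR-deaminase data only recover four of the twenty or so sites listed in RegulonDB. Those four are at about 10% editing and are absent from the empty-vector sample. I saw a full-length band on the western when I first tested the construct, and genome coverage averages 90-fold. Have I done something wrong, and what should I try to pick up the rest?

Nothing suggests a mistake, and four known sites absent from the control indicate that the fusion works. Most likely the rest are below detection, since 10% at 90-fold is only nine reads.

- Inspect raw counts around the missing sites against empty vector. You can do this before the meeting, and weak signals can then be confirmed by amplicon sequencing at several thousand-fold.
- If you used minimal medium, add hypoxanthine or adenine at about 50 µg/mL, because PurR needs a purine corepressor.
- For a cytidine deaminase, try Ugi or an ung deletion to preserve edits. Include a deaminase-only control.
- Check your four sites after about 12, 24 and 48 hours of induction and harvest at the peak. Longer induction can lower editing, probably because edited cells get outgrown.
- Check for editable bases in your enzyme's preferred context. If sites have them but stay blank, try a different linker or the other terminus.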